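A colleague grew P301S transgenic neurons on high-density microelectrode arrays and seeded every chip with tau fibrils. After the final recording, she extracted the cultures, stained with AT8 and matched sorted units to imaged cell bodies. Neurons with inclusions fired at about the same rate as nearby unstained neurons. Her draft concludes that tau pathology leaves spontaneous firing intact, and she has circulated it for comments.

The conclusion depends on the unstained neurons being unaffected, which these chips cannot show. Extraction can wash out widespread AT8 signal induced by seeding. When a fraction f of the reference cells is equally impaired, only (1 − f) of the true difference remains.

Start with a staining pilot on seeded and unseeded P301S cultures. Use 4% paraformaldehyde without detergent, permeabilise after fixation, and label AT8 plus a neuronal marker. If few neurons are negative, seed more lightly or for less time. If that fails, use unseeded cultures as the reference and make no claim about cell autonomy.

Next, record four sets of arrays: P301S and wild-type, each seeded and unseeded.

Let the pilot decide the stain. If AT8 separated the cultures, stain recorded arrays unextracted and extract sister cultures to confirm insoluble aggregates. If it did not, for instance because both were bright, call inclusions blind with MC1, pFTAA or extraction, and leave out the AT8 thresholds and early-pathology class below.

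Image somata and neurites sensitively, add a shorter exposure for bright inclusions, and hold settings constant. Derive thresholds for somatic intensity, neuritic intensity and puncta density from identically handled unseeded P301S neurons. Their 95th to 99th percentiles are an unvalidated starting point.

Without seeing the spikes, assign three classes. Dense somatic aggregates mean inclusion-bearing, above-baseline diffuse or punctate signal alone means early pathology, and baseline signal throughout the soma and traceable processes means apparently unaffected. Compare classes within chips and, after a successful pilot, plot firing against continuous AT8 burden.

Whichever stain is used, try other thresholds and compare negative neighbours with unseeded P301S neurons. A shortfall could indicate unseen pathology or network effects.

The early staining pattern is thinly documented, its connection to dysfunction is correlational, and labs differ on whether seeding changes activity. Both staining and firing need checking on these arrays.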